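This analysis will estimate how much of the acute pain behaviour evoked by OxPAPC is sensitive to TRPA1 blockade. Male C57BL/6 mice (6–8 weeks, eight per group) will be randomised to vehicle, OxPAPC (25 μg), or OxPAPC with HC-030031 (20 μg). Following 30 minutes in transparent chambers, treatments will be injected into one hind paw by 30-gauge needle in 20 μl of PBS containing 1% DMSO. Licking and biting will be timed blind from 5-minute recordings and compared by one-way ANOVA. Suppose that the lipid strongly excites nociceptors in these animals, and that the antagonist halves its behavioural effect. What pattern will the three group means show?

Let's begin with what a five-minute paw assay relies on. It was built around small irritants such as capsaicin and formalin, which reach nerve endings quickly. OxPAPC is a bulkier phospholipid mixture that forms aggregates, so we might worry that it acts after recording stops. But we are injecting 1.25 mg/ml, roughly 1.5 mM, directly among the terminals, and we have supposed that it excites them strongly. A delay would have to consume most of the window to hide the response, which seems unlikely.

Next we have the injection itself. A needle prick, 20 μl of fluid and some DMSO can all provoke licking. To obscure the result, they would need to produce nearly as much as the lipid does. With a 30-gauge needle and only 1% DMSO, we would expect roughly a few seconds, against tens of seconds for a strong irritant. All three groups also receive the same injection, so the vehicle mean measures that contribution and we can subtract it.

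Finally, HC-030031 is poorly soluble in water, and 1 mg/ml in this vehicle may be partly a suspension, so it needs even mixing. Incomplete delivery could limit blockade, but we have already assumed that enough arrives to halve the effect. This only means that we cannot assign the remaining half to other receptors.

So we expect vehicle lowest, OxPAPC highest, and OxPAPC plus HC-030031 about midway between them. As a purely illustrative example, means of 5 seconds for vehicle and 65 for OxPAPC would put the combination near 35. The ANOVA should show a group effect, with pairwise comparisons testing the rise and its partial reversal. Dividing the antagonist's reduction by the lipid's increase over vehicle, here 30 by 60, gives about 50% of the evoked behaviour as sensitive to this dose of blocker.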